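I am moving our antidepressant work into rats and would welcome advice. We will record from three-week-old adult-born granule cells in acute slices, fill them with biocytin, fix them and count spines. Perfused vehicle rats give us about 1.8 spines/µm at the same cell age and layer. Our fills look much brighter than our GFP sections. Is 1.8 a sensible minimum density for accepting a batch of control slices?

That cutoff could reject most of your well-filled batches. In mice, immature granule cells patched and filled in acute slices can show only a little over half their perfusion-fixed density. Newly formed spines may retract, so brightness offers no protection, and spine gains in sliced CA1 are a poor guide.

The mouse factor would give 1.8 × 0.56 ≈ 1.0 spines/µm. It has limited support and is not established in rats, so measure your own.

1. Run a pilot with perfused and slice-filled vehicle rats, matched for cell age and layer. Hold time since slicing, filling duration and fixation constant across fills.
2. Divide mean filled density by mean perfused density, and use that factor for future expectations.
3. Image unpatched GFP cells in those slices. A deficit there implicates slicing or fixation, while an additional deficit in filled cells implicates patching or filling.
4. Accept cells on recording quality and completeness of filling.
5. Compare drug with vehicle within each preparation, without pooling, and check whether the ratios agree. Size the experiment for the difference expected in filled cells.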